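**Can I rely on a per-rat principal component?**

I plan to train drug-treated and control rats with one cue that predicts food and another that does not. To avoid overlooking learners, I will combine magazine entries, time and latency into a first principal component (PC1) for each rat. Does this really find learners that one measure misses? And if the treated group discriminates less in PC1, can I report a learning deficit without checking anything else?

**Best answer**

Yes, it finds learners that single measures miss. Some rats discriminate in entries or latency but hardly in time, while others do so in time without entries.

No, it cannot carry the deficit claim alone. PC1 has not been shown to distinguish poor learning from a different way of responding. Its false-positive control is also unverified, and z-scoring might account for part of an enlarged group effect.

Report all three raw measures, since the best of them sometimes does as well as PC1 or better. For the index, take each trial's entries, percent time and cue duration minus latency. Z-score each within the rat, run that rat's principal component analysis, and orient PC1 so that more responding scores higher.

Before adopting it, split existing late-training data into odd and even trials. If some rats miss the same measure in both halves but discriminate in another, add the average of the three z-scores, choosing PC1 only if it separates the cues better.

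For your drug comparison, schedule an independent learning test now, and run it whichever way PC1 comes out.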